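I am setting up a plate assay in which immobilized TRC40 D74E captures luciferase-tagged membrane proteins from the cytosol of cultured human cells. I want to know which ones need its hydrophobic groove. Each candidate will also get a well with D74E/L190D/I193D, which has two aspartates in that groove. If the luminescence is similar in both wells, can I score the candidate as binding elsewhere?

The usual approach is to score whatever survives one charged mutant as groove-independent, and it can misclassify real groove-sensitive partners. In TRC40 pull-downs, those aspartates reduce binding of most clients, yet golgin-84 stays and CASP and giantin increase. With lysines at the same positions, golgin-84 binding falls substantially, while CASP remains enriched. Measuring light would not remove that ambiguity.

Give each candidate four wells: empty vector, D74E, D74E/L190D/I193D and D74E/L190K/I193K. Use cytosol without detergent or crosslinker, normalize to captured bait, and include Stx5, which should drop with the aspartates. Confirm survivors by blotting the same four pull-downs side by side.

Score loss with either mutant as groove-sensitive. That holds whether the aspartates attract a transmembrane histidine or the lysines indirectly upset some other contact, so you needn't settle the mechanism or choose candidates by sequence. Signal above empty vector with both mutants makes another site plausible, though still unconfirmed. Add the lysine wells to your layout before scoring anything as binding elsewhere.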